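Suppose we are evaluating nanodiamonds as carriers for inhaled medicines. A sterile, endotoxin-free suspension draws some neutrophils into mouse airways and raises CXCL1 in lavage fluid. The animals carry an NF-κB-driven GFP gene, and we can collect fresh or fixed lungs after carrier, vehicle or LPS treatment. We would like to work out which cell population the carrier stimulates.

Start with how a cell becomes visibly stained. NF-κB must drive the transgene, GFP must accumulate, and the antibody signal must exceed background. In a simple model, activation a adds signal ka, which is seen only when ka exceeds a threshold T.

A bright LPS section establishes that LPS activation exceeds T/k. A blank carrier section establishes only that activation lies somewhere between zero and T/k. Native chemokine genes have their own promoters and need not share that limit. Thus every cell type can be blank while the lung recruits neutrophils. This explanation is plausible but unproven, and the evidence for such failures is narrow.

It follows that we should measure native transcripts by qPCR, retaining cell identity through purification.

1. Transcripts are transient, so find their peak in whole lung. Also collect macrophages at 3 and 6 hours.
2. Animals vary, so obtain at least four independent preparations for each treatment and time, counting a pool once.
3. Mixed RNA conceals its source, so lavage, perfuse, digest with dispase and separate by CD45. Remove fibroblasts from the negative fraction and check pro-surfactant protein C. Sort lavage macrophages away from neutrophils.
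4. Measure Cxcl1, Cxcl2, Cxcl5, Tnf, Il1b, Nos2, Nfkbia and Nfkbiz.
5. RNA input varies, so calculate ΔCt = Ct(target) − [Ct(Actb) + Ct(Hprt)]/2. Product roughly doubles each cycle, giving relative abundance 2^(−ΔCt).
6. Abundance includes resting expression, so divide by the same population's vehicle value. This gives induction, 2^(−ΔΔCt). Report both quantities.
7. Accept a population as responsive when several targets rise reproducibly. Demanding GFP as well would reinstate the threshold we set out to avoid.

Targets that stay flat over time but rise with LPS indicate no detectable response. Finally, compare the induced genes with lavage chemokines. An unexplained signal may belong to cells lost in isolation, such as type I cells.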